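A brain imager would naturally assume that a starting guess washes out. But when FAST sorts MRI voxels into tissues, initializing it with standard probability maps can be worse than using none, apparently favouring white matter over gray. My general reading is that whatever a fit is handed untested can leave its error in the output.

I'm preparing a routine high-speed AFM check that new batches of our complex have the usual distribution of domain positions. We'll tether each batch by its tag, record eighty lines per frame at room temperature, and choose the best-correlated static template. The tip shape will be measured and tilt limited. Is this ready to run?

What I hand the fit untested is a motionless particle. That corresponds to the tissue maps, and my state labels to the tissue labels. Real particles shift between lines, and whole-image matching favours whichever conformation best explains the jagged rim, even with the tip and tilt controlled. A uniform batch could look mixed and be discarded.

The imager can rebuild the maps without priors, whereas I have to add something missing. So it isn't ready. I'll simulate scans line by line, with pose jitter starting at standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, and increase it until it covers our roughest frames. After training a classifier and denoiser on these, I'll assign the state first and fit only its central structure for orientation.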